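A hasty reader of gel measurements might conclude that one recipe makes smaller pores. Yet its pores may merely contain stray droplets of gel. Software measuring the distance to the nearest boundary takes each droplet for a wall, and reports diameters that are too small.

Pollen counts can mislead just as consistently. Some genotypes carry stained blobs, probably expelled cytoplasm, which are counted as viable grains on slide after slide. In both cases an impostor is commoner in one group, so replication preserves the error.

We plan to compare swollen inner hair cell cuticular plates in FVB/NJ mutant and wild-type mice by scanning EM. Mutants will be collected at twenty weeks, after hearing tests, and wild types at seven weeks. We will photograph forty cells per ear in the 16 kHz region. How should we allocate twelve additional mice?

Before adding replicates, ask whether anything else could satisfy a definition based purely on shape.

| Case | Target | Impostor | Unequal across |
|---|---|---|---|
| Gel | Wall | Droplet | Recipes |
| Pollen | Viable grain | Blob | Genotypes |
| Cochlea | Diseased plate | Normal bulge | Ages |

The last row rests on observation in one colony, and its cause is unknown. Wild-type FVB/NJ plates can become larger and knobbed by about four months while hearing remains good. Expanding the existing groups could therefore make an age effect look like a convincing mutant effect.

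Spend the additional mice first on twenty-week wild types, imaged at the same position and angle. Set criteria from them, recording apical area and knobs separately. Reserve cochleas of both genotypes for radial transmission EM sections, because the surfaces may overlap in appearance. Uniformly dense matrix supports a normal plate, while broken or displaced matrix supports damage.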